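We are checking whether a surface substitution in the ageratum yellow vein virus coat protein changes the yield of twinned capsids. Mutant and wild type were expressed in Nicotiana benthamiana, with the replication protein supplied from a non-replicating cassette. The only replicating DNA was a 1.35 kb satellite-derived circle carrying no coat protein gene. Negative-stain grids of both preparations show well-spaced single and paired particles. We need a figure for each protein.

1. Count the pairs as geminates and the lone shells as singles. The ordinary count is appropriate because of the DNA supplied. With full-length DNA, about 2.7 kb, coat protein can also make doubles, which are two separate isometric shells probably tethered by one DNA molecule. In that case, only pairs with a straight, full-width junction qualify as geminate. Here the only replicating circle is half that length and fits within one shell, so a separate tally of doubles is unnecessary.

2. Confirm from the bench record that both samples were purified, stored and stained alike. Differences in handling can change which particles survive and reach the grid.

3. Code the images and score fields from several grid squares. This keeps expectations and local variation from steering the result. List broken or overlapping particles as ambiguous, applying the same rule to both samples.

4. Calculate G/(G + I), where G is the number of geminates and I is the number of isometric singles. Give the total scored and keep independent preparations separate, so that readers can see how much the fraction varies.

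5. Compare the mutant with the wild type expressed alongside it. Expect a substantial share of singles, perhaps somewhat over half, even from normal begomovirus protein with this DNA. Particles from a natural infection are almost all geminate and would set the wrong baseline.

6. State the conclusion for the conditions tested. A fraction matching wild type means that the substitution is tolerated for twinned assembly with half-length DNA. A reproducibly lower fraction means that it reduces the share of twinned capsids recovered.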